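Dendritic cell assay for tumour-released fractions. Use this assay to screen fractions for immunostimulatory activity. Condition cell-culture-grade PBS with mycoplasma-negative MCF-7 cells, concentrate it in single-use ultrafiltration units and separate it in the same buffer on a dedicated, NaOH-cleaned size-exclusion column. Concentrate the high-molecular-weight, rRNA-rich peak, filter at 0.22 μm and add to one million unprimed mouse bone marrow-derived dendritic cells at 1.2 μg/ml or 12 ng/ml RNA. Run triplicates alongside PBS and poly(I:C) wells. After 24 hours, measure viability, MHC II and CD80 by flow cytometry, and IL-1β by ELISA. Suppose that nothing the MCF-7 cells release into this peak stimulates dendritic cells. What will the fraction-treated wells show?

Unprimed dendritic cells raise MHC II and CD80 above their culture baseline when they receive an activating signal. Substantial IL-1β secretion usually requires both induction of its precursor and processing by the inflammasome. If the MCF-7 material is inactive, any such signal would have to be introduced during preparation.

Endotoxin is the natural candidate. Dendritic cells are very sensitive to it, and its aggregates are retained by ultrafiltration, elute early on size exclusion and pass a 0.22 μm filter. It would need a source, however, and this procedure offers little opportunity. The starting material is a mycoplasma-negative mammalian culture, the buffer is cell-culture grade throughout, and the concentrators are used once. The column is not shared with bacterial preparations and is cleaned with NaOH, which inactivates endotoxin. An activating amount is therefore unlikely to reach the high-dose wells, and the low-dose wells receive a hundredfold less material.

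The PBS wells will show some MHC II-high, CD80-positive cells, because bone marrow cultures mature a little spontaneously and with handling. That background is shared by the fraction-treated wells. Poly(I:C) should clearly raise both markers, confirming that the cells can respond, although its effect on IL-1β may be modest in unprimed cells.

At both 1.2 μg/ml and 12 ng/ml, the fraction-treated wells should match the PBS wells within replicate variation, with similar viability, baseline MHC II and CD80, IL-1β near or below the detection limit, and no dose response.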